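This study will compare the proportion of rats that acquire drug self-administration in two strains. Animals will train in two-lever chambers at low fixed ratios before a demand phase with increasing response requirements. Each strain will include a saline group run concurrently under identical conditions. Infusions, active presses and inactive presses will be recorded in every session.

Rats with patent catheters and substantial intake will enter escalation even without a lever preference. Substantial intake means that three-session mean infusions exceed the upper 95% confidence limit of their strain's concurrent saline mean. Those first reaching 2:1 active to inactive pressing over three consecutive escalation sessions will count as late acquirers, with no second intake test. Indiscriminate pressing can earn ample drug at low ratios, so removing these rats could penalize the strain that discriminates later. Because support for this rule is limited, we will report acquisition with and without them.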